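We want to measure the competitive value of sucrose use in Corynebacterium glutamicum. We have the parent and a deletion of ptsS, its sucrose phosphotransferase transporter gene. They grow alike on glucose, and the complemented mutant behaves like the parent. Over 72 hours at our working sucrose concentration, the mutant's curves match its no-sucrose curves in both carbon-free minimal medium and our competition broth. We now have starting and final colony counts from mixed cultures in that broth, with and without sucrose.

Competition counts reveal a sugar's value when the mutant neither gains nor suffers from that sugar. A transporter deletion can fail this condition if another importer feeds the remaining enzymes, and a pathway-specific enzyme is then the better target. Here, three days with sucrose leave the mutant's growth unchanged in both media. There is no meaningful bypass or inhibition under these conditions, so use the ptsS mutant as planned.

Let the mutant count go from M0 to M1 and the parent count from P0 to P1. The strains multiply by M1/M0 and P1/P0. Dividing the first factor by the second and rearranging gives the competitive index:

CI = (M1/P1) / (M0/P0).

Calculate this for each replicate, then average the logarithms within each medium and estimate their uncertainty. Without sucrose, the strains should multiply equally, giving an index near one. With sucrose, any extra multiplication available only to the parent lowers the index. Report a drop beyond replicate variation as the competitive advantage of using sucrose in this broth.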